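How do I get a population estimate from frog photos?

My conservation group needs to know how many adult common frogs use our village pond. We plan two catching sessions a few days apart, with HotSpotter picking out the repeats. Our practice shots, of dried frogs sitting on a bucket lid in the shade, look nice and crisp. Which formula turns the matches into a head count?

Most people would put the match counts straight into Chapman's estimator, N = (M + 1)(C + 1)/(R + 1) − 1, where M and C are the individuals caught in each session and R is those caught in both. That suits a closed population with equal catchability, but every overlooked repeat lowers R and inflates N.

So change your photography first. However crisp and shaded the shot, dry skin carries little shadows that mislead the matcher, and tucked legs hide useful bands. Rinse each frog and dip it briefly in a plain tray of clean, frog-safe water, just deep enough to cover it. Most shadows and glare will disappear. Have a friend hold its ankles and coax the legs backwards, leaving a slight bend and no twist. Shoot from overhead, shaded, without flash. The hold matters because, with loose swimmers, the right picture may miss first place about one time in five.

This is not well established for your species or outdoors. Check where some known repeats rank, and inspect at least ten candidates meanwhile. Then calculate N.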